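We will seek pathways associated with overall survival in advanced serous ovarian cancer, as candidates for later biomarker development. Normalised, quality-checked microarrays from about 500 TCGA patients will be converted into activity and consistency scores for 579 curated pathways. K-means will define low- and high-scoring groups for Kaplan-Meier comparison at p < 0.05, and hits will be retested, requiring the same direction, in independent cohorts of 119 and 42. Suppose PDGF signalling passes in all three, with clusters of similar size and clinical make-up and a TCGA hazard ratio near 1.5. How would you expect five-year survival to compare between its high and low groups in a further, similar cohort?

I would expect lower five-year survival in the high-scoring group, taking the hazard ratio as high versus low, by roughly 10 percentage points. If overall survival at five years is around 30%, a ratio of 1.5 corresponds to roughly 23% versus 38%. Effects selected from a screen usually shrink somewhat, so 25% versus 35% is a reasonable forecast.

The replication is what makes this credible. Testing 579 pathways could give about 29 chance hits per score type in TCGA, but each has only about a 1 in 1,600 chance of passing twice more at p < 0.05 in the same direction. A fluke is therefore unlikely.

The scores might conceivably just sort patients by age, stage, grade or residual tumour. However, producing a hazard ratio of 1.5 that way would require a substantial imbalance, and these clusters have similar clinical make-up in all three cohorts. PDGF signalling is a sound prognostic candidate to take forward, although a small further cohort could show the expected gap without reaching significance.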